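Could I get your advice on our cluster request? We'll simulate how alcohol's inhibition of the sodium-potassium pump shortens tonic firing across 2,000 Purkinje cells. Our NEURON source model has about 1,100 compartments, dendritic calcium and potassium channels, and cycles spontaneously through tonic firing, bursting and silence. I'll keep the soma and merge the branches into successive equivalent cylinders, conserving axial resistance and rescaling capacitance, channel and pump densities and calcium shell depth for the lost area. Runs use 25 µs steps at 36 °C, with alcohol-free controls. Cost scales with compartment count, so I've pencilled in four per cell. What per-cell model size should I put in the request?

The size depends on what has to survive the reduction. Your readout is the length of tonic firing, which in this kind of model ends when slow changes in pump activity and ion balance let dendritic calcium spikes break through and drive bursts. The reduced cell therefore has to reach that threshold at the right time.

Lost membrane area is unlikely to be the obstacle, because your rescaling preserves total capacitance, conductance and pump capacity, and adjusting shell depth keeps calcium transients appropriately sized. The 25 µs step is reasonable for spikes at 36 °C, and its small errors should be similar in the source and reduced models.

Spatial resolution worries me more. Four compartments leave three voltages to represent the whole tree. Conserving axial resistance can preserve passive behaviour well, but calcium spike initiation is local and strongly nonlinear. Each large cylinder must now cross threshold as a unit, and its enormous rescaled capacitance loads the soma through a single connection. That can change how independently the soma and dendrites behave, shifting the onset of bursting or removing the cycle altogether. Very small models can be made to cycle, but they may need their coupling or conductances refitted, which your procedure does not include. A few dozen compartments leave room for distinct smooth and spiny regions and a gradual voltage change between them.

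Your alcohol-free controls would reveal a missing cycle, but only after the allocation was fixed. Nor would they cancel a distorted threshold, since the effect of pump inhibition depends on how close the dendrite already sits to it.

I would request about 40 compartments per cell, ten times your pencilled cost but still some 27 times cheaper than the source. Failure at four is a substantial risk rather than a certainty, and I am moderately confident that 40 will suffice. Before submitting, run one such cell against the full model, with and without pump inhibition, comparing the cycle and tonic duration.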